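A buffer of Tris, acetate, magnesium and Triton serves yeast biologists well for isolating half-built ribosomes. Use it to fish out Crm1, the receptor that exports those particles from the nucleus, and Crm1 can come up empty. Another recipe recovers the cargo, though nobody knows which difference matters.

Microbiologists meet something similar with EDTA, a chemical used to open bacterial surfaces to fluorescent probes. Some species stain well with it, while others stain only without it, possibly because it removes binding sites or metal ions. The mechanisms may differ, but both preparations succeed on one target while erasing a real association in another.

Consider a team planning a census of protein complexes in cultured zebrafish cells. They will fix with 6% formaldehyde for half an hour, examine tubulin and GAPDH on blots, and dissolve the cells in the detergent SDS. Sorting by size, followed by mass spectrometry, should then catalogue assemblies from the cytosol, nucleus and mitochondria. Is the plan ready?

It too relies on success carrying over between targets. SDS separates proteins unless the fixative has chemically joined them, and both test proteins live in the cytosol. Like the bacteria that still glow, they could inspire confidence while assemblies elsewhere vanish from the census.

In human cells, this fixation preserves many complexes yet fails for two in or facing the matrix, the mitochondrion's innermost space. The small mitoribosomal subunit and most of respiratory Complex I emerge as single proteins, probably because too few links form. The evidence is slim, and fish cells need their own test.

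The team should first check a known complex from every compartment of interest, including the matrix, and compare its size with that in an unfixed extract made without denaturants. Wherever a complex is whole in that native extract but in pieces after fixation and SDS, the native result belongs in the catalogue.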